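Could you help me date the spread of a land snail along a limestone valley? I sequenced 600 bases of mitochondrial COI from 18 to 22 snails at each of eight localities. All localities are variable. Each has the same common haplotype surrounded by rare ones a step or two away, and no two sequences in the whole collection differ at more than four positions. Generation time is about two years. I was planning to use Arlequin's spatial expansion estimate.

A hasty date would claim too much precision, because it would rest on few mutations and an uncertain rate. Your choice of analysis, however, is sound.

That model becomes misleading when pairwise differences form two separate nonzero peaks, as they can after successive expansions. It may then pass its test while τ describes only the dominant peak. Your entire collection is one shallow cluster with a maximum of four differences, so there is no distant second peak to overlook, even between localities. You can proceed normally, without simulating two expansions.

1. Fit the spatial expansion model separately to all eight localities. Each is polymorphic and has more than the ten sequences needed. Request 1,000 bootstrap replicates for the fit test and intervals.

2. View the expected curves over the observed ones, as you would for any fit. Many identical pairs are no cause for concern, because the model allows a peak at zero from recent local ancestry. Include a plot for the whole valley as a summary.

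3. Wherever the model fits, take τ and its bootstrap interval. Expect some scatter among localities and fairly wide intervals relative to the estimates.

4. Convert with years = τ × g/(2μL). With g = 2 years and L = 600, this becomes τ/(600μ), where μ is the mutation rate per site per generation. If your source quotes divergence between two lineages per million years, express it as a proportion, halve it, divide by one million, and multiply by your generation time.

5. Repeat the conversion for the interval limits and the lowest and highest credible rates. Halving the rate doubles the age, so this choice may matter more than any difference among localities.

Report one expansion with its range of dates, stating the rates you assumed and that the estimate comes from a single locus.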